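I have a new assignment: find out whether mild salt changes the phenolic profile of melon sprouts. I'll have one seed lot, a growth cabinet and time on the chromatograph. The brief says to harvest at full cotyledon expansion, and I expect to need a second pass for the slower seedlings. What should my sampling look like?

My first instinct is one sample per tray, topped up at the second pass. But looking the same doesn't make these sprouts chemically the same. With no salt at all, the late ones average some four times the hydroxycinnamic acids and a quarter of the hydroxybenzoic acids. That is generally bigger than the effect I'm after.

Topping up could mislead me twice. Salt can leave more seedlings for the second pass, moving the mixture's concentration without changing either group. It can also lift a compound in just one group, and mixing would dilute that. A phenolic total wouldn't warn me, since the sums are much closer than the individual acids.

Slow germination might be behind the gap, or perhaps life in an older, thinned tray. Neither idea has been tested, and my plan is the same either way.

First, I'll set up replicate trays for each treatment at 20 °C with 12 hours of light a day.

Second, I'll pencil in days 6 and 14 after sowing for 0 and 12.5 mM NaCl, days 7 and 15 for 25 mM, and days 7 and 16 for 50 mM. Only fully expanded sprouts get cut.

Third, and above all, each pick from each tray gets its own count, weight, extraction and assay.

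Fourth, I'll model each compound on treatment, cohort and their interaction, with tray as a random effect so that I don't count its two picks as independent.

Fifth, I'll compare salt with control inside each cohort and tabulate shares and harvest days.

The pattern is established for seed saved from two hybrids at 0–50 mM. Its size varies with cultivar, and some flavonoids go opposite ways, so I'll take magnitudes from my own data. I can't point to a direct test of splitting against pooling, but I can't unmix a powder either. I'm booking two assays per tray.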